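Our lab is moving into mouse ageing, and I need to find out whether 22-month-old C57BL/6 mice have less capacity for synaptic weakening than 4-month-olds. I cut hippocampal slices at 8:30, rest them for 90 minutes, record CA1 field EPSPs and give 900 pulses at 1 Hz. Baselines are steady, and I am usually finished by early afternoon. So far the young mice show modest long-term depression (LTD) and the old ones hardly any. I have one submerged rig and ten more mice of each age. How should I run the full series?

Most people would keep this schedule and give both ages identical rest. That can produce an age deficit that would vanish later in the day. LTD at 1 Hz can take hours after slicing to become fully expressible, and old tissue takes longer. A steady baseline does not show that a slice is ready.

1. Write down the dissection time for each mouse and count from there.
2. Keep slices for at least five hours at 28–30°C in carbogenated solution containing, in mM, 124 NaCl, 3.5 KCl, 2.5 CaCl₂, 1.5 MgSO₄, 26.2 NaHCO₃, 1.2 NaH₂PO₄ and 11 glucose. Keep calcium/magnesium above 1.5, since equal concentrations delay and shrink LTD.
3. Submerge a slice in that solution at 25–28°C. Let it settle for at least 10 minutes, then take at least 10 minutes of baseline.
4. Begin the train 5–7 hours after dissection, which for you is 13:30 to 15:30. Expect to fit in two slices, and balance start times between ages.
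5. Compute percentage LTD as 100 × (1 − slope at 30–40 minutes after the train / baseline slope).

These timings come from male rats in one laboratory, so spend your first few mice on a pilot. Spread trains from about three hours to beyond seven, plot LTD against elapsed time for each age, and move the window if either curve is still climbing. Test the age-by-time interaction with slices nested within mice, and confirm that 80 µM D-APV blocks LTD in the chosen window.

If old mice lag early on, try 100 µM D-serine in separate slices. A rescue would suggest weak activation of the NMDA receptor co-agonist site. Leave it out of the main series, where it could push old slices above young ones.

Nobody knows which window best represents the living brain, so report 3–5 and 5–7 hours separately for any general claim about ageing.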